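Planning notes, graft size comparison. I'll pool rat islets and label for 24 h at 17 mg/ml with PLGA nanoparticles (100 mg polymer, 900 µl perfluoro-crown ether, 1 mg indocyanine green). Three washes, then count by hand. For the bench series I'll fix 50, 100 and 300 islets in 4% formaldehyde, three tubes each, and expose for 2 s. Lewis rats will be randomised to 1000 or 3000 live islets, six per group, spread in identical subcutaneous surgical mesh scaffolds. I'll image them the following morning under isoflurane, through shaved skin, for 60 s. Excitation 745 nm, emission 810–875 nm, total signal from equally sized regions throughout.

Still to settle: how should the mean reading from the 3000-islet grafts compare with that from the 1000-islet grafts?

Both groups come from one labelled pool, so the average dye content per islet should be the same. Total fluorescence will then follow islet number, provided that each islet's light has a similar chance of reaching the camera.

Indocyanine green does quench itself at high concentration, so could the larger graft read disproportionately low? Quenching acts over nanometres and depends on dye packing within the particles, which adding more islets won't change. The islets would instead have to pile up and shade one another. At roughly 150 µm across, 3000 islets cover only about half a square centimetre as a single layer. Spread through a rat-sized scaffold they should overlap little, and near-infrared light passes readily through something as thin as an islet.

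Skin will attenuate the signal, and some dye and islets will be lost overnight, but with the same site, scaffold and timing, these should remove a similar fraction in both groups. The fixed bench series can check proportionality with islet number, although its counts per islet won't transfer to live grafts under skin. The comparison between grafts doesn't need that conversion, since both get the same 60 s exposure. I'll subtract background using an equally sized region of nearby shaved skin.

Allowing for scatter between animals, the 3000-islet grafts should give about three times the mean background-corrected signal of the 1000-islet grafts.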